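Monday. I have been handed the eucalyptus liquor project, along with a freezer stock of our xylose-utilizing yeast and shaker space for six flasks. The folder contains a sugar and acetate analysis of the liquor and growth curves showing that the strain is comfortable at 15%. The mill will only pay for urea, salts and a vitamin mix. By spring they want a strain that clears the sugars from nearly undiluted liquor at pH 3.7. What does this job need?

Xylose comes last in these growth curves, after the hexoses and then the acetate. A flask that stalls early therefore gives better xylose users little advantage. My instinct was to use the mill's recipe everywhere, but I could spend months breeding hardy cells that quit before the sugar I care about. The budget only restricts production, and some cells evolved to high density on rich supplements can still use xylose once those are withdrawn.

So four flasks get 10 g/L yeast extract. The other two get 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O, plus vitamins and trace elements. That ratio is only a sensible guess.

I'll start at 15% liquor with 50 mM potassium hydrogen phthalate, or the pH will climb as acetate disappears. I need 20 g/L extra xylose below 30% liquor, then 10 g/L up to 50%.

I must restart at OD600 0.1 or lower, particularly in the first weeks. Carrying over more would let cells survive through sheer numbers. As each curve levels off, I'll confirm that the xylose is gone and transfer. Repeated low plateaus with leftover xylose will mean starting an extract branch. When lag and final OD no longer improve, I'll step up the liquor, heading for about 90%.

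Then isolates from all the flasks must face concentrated liquor with the mill's supplements, because some may have come to need extract. I'll sort by xylose left and biomass made, and only then by lag. Clean xylose plates could pass clones that fail in liquor. If we add a product pathway later, I'll retest tolerance.

The basis for all this is thin, and nitrogen is not the proven limitation, since oxygen could matter too. My mineral flasks provide a check: if they finish the xylose, enrichment may be unnecessary.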